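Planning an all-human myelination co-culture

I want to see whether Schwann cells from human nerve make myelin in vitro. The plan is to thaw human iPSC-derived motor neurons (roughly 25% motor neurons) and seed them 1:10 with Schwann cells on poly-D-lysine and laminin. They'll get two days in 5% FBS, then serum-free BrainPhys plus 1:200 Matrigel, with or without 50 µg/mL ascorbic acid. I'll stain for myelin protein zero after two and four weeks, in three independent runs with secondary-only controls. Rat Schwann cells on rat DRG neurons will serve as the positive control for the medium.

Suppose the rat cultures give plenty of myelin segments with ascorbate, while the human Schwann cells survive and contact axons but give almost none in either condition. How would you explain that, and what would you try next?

Ascorbate-induced myelination was developed with rodent Schwann cells on rodent sensory neurons. It relies on axons that are thick enough and display enough neuregulin-1 type III, and on Schwann cells that align, ensheath and assemble a basal lamina when given ascorbate. The rat control shows that the medium and stain work for that pairing, but the human culture changes both partners.

The first question is whether the stem cell-derived axons have the required properties. They may be thin and immature, and only a quarter of the neurons are motor neurons. To explain almost no myelin, however, nearly all the axons would have to be unreceptive. Rodent Schwann cells can myelinate human iPSC-derived neurons, and even a receptive minority should yield scattered segments. Immaturity probably lowers and delays the yield, but is less convincing as the whole explanation.

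The second question is whether human Schwann cells respond as rat cells do, and here the assumption is much weaker. Cultured adult human Schwann cells generally ensheath and myelinate poorly even on rat DRG axons that rat cells myelinate readily, although they can make myelin after transplantation. Survival and axon contact do not imply differentiation, and ascorbate cannot supply missing differentiation signals. This limitation is large enough to explain the result alone.

The likeliest explanation is therefore that the human Schwann cells fail to enter the myelinating programme under these rodent-derived conditions. The next step is to swap partners, putting human Schwann cells on purified rat DRG neurons and rat Schwann cells on the human neurons, with neuron-only controls. The expected outcome is that the human cells still fail while the rat cells make some myelin, and failure of the rat cells would implicate the axons too. Staining for KROX20 and collagen IV would help locate the block. After that, try the earliest available passage, a cAMP analogue with titrated neuregulin-1, and six to eight weeks of culture.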